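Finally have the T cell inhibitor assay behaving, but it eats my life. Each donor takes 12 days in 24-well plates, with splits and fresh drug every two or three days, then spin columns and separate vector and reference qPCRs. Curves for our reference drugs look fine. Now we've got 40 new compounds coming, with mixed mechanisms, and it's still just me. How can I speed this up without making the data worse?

I'd screen all 40 in a short 96-well assay and save longer cultures for the best five to eight.

1. Bank cells from three donors and use one vector lot. Prepare single-use drug plates with constant DMSO, ideally 0.1%.
2. Activate for 48 hours, seed about 50,000 cells per round-bottom well, add drug, and transduce to 10 to 30% positive. Start with one donor and four tenfold doses in duplicate, about five plates with vehicle, untransduced and reference controls.
3. Read reporter and viability at 72 hours, by plate flow if your vector is fluorescent. Skip total vector DNA here, because unintegrated copies can hide integration inhibitors, but freeze spare cells.
4. Run eight-point curves on hits in all three donors, measuring integration by Alu-LTR qPCR on day 3. Repeat it around day 7 for finalists.
5. Replace columns with proteinase K lysis (56°C for an hour, then 95°C for 10 minutes) and duplex the vector and reference probes. Check both changes against existing samples, and keep columns for Alu-LTR unless lysates match.

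Before switching, confirm that a reference drug from each class gives comparable potency in both formats.

Mixed mechanisms are the main risk. A single-round assay misses late-acting compounds, such as protease or maturation inhibitors, so test those during vector production and titer the output. Send suspected slow-acting compounds straight to the long assay. For compounds that also silence proviruses, late DNA can understate integration inhibition even when reference curves look fine, apparently because expressing T cells are outgrown while silent proviruses persist. If the day 7 to day 3 copy ratio rises with dose, use the day 3 curve. If donor cells are limiting, screen in SupT1, accepting that potency may shift.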